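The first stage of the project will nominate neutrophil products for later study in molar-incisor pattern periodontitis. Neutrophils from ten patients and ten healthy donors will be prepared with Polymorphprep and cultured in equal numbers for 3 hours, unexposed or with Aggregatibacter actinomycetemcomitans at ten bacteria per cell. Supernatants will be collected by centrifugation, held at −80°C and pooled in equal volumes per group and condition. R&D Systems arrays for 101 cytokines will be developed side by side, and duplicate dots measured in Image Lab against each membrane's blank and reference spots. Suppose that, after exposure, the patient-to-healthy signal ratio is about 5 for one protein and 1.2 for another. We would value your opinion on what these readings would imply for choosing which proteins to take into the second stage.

Membrane arrays are only semi-quantitative, so a fivefold signal ratio need not mean a fivefold concentration difference. However, each protein is compared using the same antibodies on normalised membranes developed together. Provided the dots are clearly above background, ordinary variation could readily produce a ratio of 1.2, but hardly one of 5, and saturation would tend to shrink a difference. Pooling hides which donors contribute, but nomination needs only a promising lead, which individual measurements can then test.

Take the fivefold protein into the second stage and quantify it donor by donor. The 1.2 reading gives no reason to prioritise the other protein, although it does not establish equal secretion.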